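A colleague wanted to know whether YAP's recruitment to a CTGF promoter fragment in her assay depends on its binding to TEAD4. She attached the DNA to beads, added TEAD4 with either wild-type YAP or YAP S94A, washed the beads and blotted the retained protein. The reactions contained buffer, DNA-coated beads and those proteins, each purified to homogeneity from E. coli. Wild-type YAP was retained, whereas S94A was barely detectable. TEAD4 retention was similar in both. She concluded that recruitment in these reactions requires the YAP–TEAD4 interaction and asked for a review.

Her reading is sound. S94A becomes misleading when other partners that use the same YAP surface are available. In cells or lysates, the mutation can weaken association with SRF too, so a lost response cannot be assigned to TEAD without depleting TEAD in the presence of wild-type YAP. Here, the reactions were assembled from purified bacterial preparations, and TEAD4 is the only partner protein in the tube. There is no second partner for the mutant to lose, so the ordinary comparison answers her question.

She can finish the analysis in the usual way.

1. Check the input lanes for equal amounts of soluble, intact wild-type and mutant YAP. A degraded or aggregated preparation could distort retention.
2. Quantify the bands from an exposure within the detector's linear range, subtracting local background from each lane.
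3. Divide bound YAP by input YAP, correcting for the fraction of each sample loaded. This gives the fraction retained.
4. Divide that fraction by the bound TEAD4 signal from the same reaction to allow for small differences in bead recovery.
5. Divide the normalized S94A value by the wild-type value from the same blot. A result near zero means that the mutation removes most recruitment. If the mutant band is too faint to quantify, report an upper bound.
6. Repeat with independently assembled reactions, keeping protein concentrations and wash times fixed, and show the individual values with their mean and spread.

Provided the inputs match and the difference repeats, she can write that YAP recruitment to this TEAD4-bound fragment requires an intact TEAD-binding surface in the reconstituted system. That claim needs neither a knockdown nor an SRF control. Her conclusion is already confined to these reactions, and the figure can go forward.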